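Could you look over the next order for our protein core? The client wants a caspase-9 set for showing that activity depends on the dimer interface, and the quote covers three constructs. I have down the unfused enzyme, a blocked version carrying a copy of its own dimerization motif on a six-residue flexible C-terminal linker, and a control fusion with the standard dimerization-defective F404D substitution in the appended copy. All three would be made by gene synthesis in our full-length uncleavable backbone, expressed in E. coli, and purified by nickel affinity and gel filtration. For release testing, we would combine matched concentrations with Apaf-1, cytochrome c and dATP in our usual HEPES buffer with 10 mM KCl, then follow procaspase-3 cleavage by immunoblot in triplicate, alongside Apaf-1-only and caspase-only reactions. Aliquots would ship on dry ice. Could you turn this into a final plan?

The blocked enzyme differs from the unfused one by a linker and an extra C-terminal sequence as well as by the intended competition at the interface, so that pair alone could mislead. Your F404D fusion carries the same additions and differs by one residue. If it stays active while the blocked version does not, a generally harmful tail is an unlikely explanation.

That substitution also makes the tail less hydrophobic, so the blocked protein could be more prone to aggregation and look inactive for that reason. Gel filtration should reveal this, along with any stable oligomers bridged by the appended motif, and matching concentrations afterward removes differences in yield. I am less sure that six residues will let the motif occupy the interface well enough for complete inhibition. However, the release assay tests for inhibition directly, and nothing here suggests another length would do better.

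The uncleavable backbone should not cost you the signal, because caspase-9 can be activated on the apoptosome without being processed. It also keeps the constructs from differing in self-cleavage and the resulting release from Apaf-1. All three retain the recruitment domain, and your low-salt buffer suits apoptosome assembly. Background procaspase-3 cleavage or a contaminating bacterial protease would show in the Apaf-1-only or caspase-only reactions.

One outcome remains to be considered before ordering. What could the client conclude if both fusions came out inactive? It would look as though any tail harms the enzyme, yet a tail that differs by one residue might simply still bind. It keeps most of its contacts and docks against a normal interface, whereas the usual F404D dimer is defective on both sides. The tether that makes a short motif an effective competitor could also compensate for a large loss of affinity. I cannot say that it will, but this set could not distinguish residual binding from damage caused by fusion.

I would therefore spend the third construct on a scrambled motif, keeping the six-residue linker and amino acid composition while displacing the key contact residues. Synthesis, purification and the triplicate assay can stay as you drafted them. Release the set if the scrambled fusion cleaves procaspase-3 like the unfused enzyme and the blocked version cleaves much less, then ship on dry ice.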